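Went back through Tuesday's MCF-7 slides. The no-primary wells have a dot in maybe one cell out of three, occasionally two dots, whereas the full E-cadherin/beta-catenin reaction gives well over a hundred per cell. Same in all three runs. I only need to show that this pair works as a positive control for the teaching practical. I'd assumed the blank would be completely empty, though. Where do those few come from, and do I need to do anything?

You don't need to do anything. That's a very clean blank, and with over a hundred dots per cell against fewer than one, in all three runs, you have an excellent positive control.

The odd dot appears when a PLUS and a MINUS probe happen to stick nonspecifically close enough to allow ligation. Amplification makes that single event as bright as a real one, so PLA blanks are rarely completely empty.

Keep the protocol as it is, and tell the students to expect an occasional dot in the blank when they image both wells at the same settings. Save a pair of Tuesday's images as a reference, in case anyone's slide fails on the day.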